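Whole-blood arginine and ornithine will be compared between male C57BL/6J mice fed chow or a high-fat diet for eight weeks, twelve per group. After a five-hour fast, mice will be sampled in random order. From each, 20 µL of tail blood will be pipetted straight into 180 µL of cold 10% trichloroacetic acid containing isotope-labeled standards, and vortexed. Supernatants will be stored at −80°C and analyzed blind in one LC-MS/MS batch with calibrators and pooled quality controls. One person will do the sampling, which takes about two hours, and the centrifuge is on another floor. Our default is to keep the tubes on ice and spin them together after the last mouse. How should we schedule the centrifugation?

The first tube will wait about two hours longer than the last, so what matters is whether anything can change in it during that time. The obvious candidate is blood arginase, which converts arginine to ornithine. However, your mixture ends up at 9% trichloroacetic acid, about 0.55 M. Each tube holds roughly 100 µmol of acid against a few micromoles of buffering groups from the blood, so the pH will stay around 1 or below. Arginase loses its manganese and denatures under those conditions, and immediate vortexing should stop it within seconds. Spinning only removes protein that is already inactive.

Could the precipitate release arginine while it sits? Protein-bound arginine exceeds the free pool by a few hundredfold, so even slight hydrolysis could count. But hydrolyzing protein takes many hours in 6 M acid at 110°C. With a tenth of the acid and a temperature over 100 degrees lower, the rate should fall by something like a millionfold, and freeing an internal residue requires two cleavages. Two hours should add a negligible amount. Acid-tolerant proteases are also poor candidates, since this concentration of trichloroacetic acid precipitates them along with their substrates.

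Loss of the free amino acids is similarly unlikely. Both are stable and very soluble in cold acid, and the few milligrams of precipitate will be positively charged, as they are, giving little reason for progressive binding. The labeled standards are present from the start and will track losses from solution. Random sampling order also keeps any small remaining drift from systematically favoring one diet.

Spinning in batches would therefore shorten a harmless wait, while sending your only sampler to another floor. At five minutes per mouse, a few trips of fifteen minutes would noticeably lengthen the session and widen the spread in fasting time, which can affect circulating amino acids.

Keep your default: hold the vortexed tubes on ice, spin them all together after the last mouse, and freeze the supernatants at −80°C.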